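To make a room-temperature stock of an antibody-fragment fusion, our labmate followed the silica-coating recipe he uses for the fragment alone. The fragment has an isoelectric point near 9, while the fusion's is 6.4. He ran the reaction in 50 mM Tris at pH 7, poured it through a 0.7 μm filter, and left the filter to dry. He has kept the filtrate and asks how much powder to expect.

There may be virtually none, so he should assay that filtrate. A near-neutral fusion can pass through after reaction in Tris, however well its basic part behaves alone. Adding magnesium may merely yield protein-poor precipitate. He should repeat at 1 mL in additive-free 50 mM glycine at pH 7.4, monitoring pH, beside a Tris control. Almost full capture is possible, although the supporting evidence is sparse. After an hour, he should pellet and wash the solid, subtract the protein in both liquids from the input, and scale up the better condition.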